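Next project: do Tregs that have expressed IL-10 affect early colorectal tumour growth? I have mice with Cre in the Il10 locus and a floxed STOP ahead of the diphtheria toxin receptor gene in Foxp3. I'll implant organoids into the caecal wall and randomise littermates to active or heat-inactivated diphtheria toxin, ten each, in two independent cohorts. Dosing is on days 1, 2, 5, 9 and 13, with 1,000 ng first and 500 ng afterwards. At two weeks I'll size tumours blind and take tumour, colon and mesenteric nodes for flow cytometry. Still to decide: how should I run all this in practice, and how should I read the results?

Toxin sensitivity here requires both past Il10 expression, which removes the STOP, and current Foxp3 expression, which drives the receptor. Could depletion nevertheless extend to other Tregs? That would require widespread STOP leakage or germline recombination, which is unlikely in correctly genotyped animals and would show as near-total Treg loss. Losing cells that have since switched IL-10 off fits the question. Incomplete killing is chiefly a concern in heterozygous females, because Foxp3 is X-linked and about half their target cells would escape.

Littermates share the modified alleles, surgery and injections, so those effects cancel. Receptor-independent toxicity does not, since only one arm receives active toxin. However, roughly 25–50 μg/kg is a conventional Treg-depletion dose, and ordinary mouse cells are highly resistant. It is unlikely to dominate unless mice become unwell, in which case toxin-treated, receptor-negative littermates would identify it.

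The experiment can therefore run as planned. Use hemizygous males or homozygous females with matched Cre dosage, exclude germline STOP deletion, and balance sex, cage and organoid batch. Inject intraperitoneally from single-use aliquots of one toxin lot, and monitor weight and stool. Harvest on day 14, a day after the last dose, and confirm tumour size and colonic inflammation histologically. Measure Treg subsets as absolute counts as well as percentages, using a lineage reporter if available or IL-10 staining as an approximation. Expect strong loss of the targeted subset, especially in colon, with most node Tregs preserved.

With selective depletion confirmed, larger tumours mean that these Tregs restrain early growth, and smaller tumours mean that they support it. No difference argues against a large net effect over two weeks. The conclusion concerns these cells throughout the body, without establishing that they act inside the tumour or through IL-10 itself.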